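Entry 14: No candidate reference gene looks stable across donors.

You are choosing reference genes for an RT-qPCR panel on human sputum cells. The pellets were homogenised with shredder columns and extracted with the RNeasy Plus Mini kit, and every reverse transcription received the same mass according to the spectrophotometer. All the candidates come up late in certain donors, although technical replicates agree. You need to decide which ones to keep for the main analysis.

Before rejecting any gene, suspect unequal RNA input. Bacteria probably escape lysis, so their DNA evades the eliminator column and inflates absorbance. Test the RNA with universal bacterial primers, omitting reverse transcription and including a no-template control.

If only the RNA is positive, avoid repeated DNase, which degrades it. Vortex another million cells for 5 minutes in Buffer RLT Plus with mixed 0.5 and 1.0 mm ceramic beads. Centrifuge at 12,000 × g for 1 minute, apply the supernatant to the gDNA eliminator, and finish purification. Support for this fix is limited, so retest before ranking the candidates again.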